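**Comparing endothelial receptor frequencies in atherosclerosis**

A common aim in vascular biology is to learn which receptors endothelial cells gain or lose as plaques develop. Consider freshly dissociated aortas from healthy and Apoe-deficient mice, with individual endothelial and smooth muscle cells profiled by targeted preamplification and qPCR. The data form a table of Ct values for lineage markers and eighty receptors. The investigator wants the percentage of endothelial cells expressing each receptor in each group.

Every percentage depends on which cells enter the denominator. Defining endothelium as Cdh5-positive and Myh11-negative can eliminate that denominator, because this sensitive assay may detect faint Myh11 throughout aortic endothelium. The observation has a narrow evidence base and should be checked in each preparation.

Begin with single cells that express Gapdh and Hprt and lack Ptprc. Within each condition, display the Myh11 Ct values of endothelial candidates alongside those of smooth muscle. Where a gap separates them, try the boundary (candidate median + muscle median)/2, provided it falls inside that gap. Retain candidates above this Ct, including those without signal, and set overlapping cells aside. Support the assignment with Gpr116 and Eltd1 expression and with weak or absent Lgr6 and Mrgprf.

A healthy boundary may not transfer to disease. Atherosclerosis reduces Myh11 and Lgr6 in muscle, and Cdh5 and Gpr116 in endothelium, so tabulate exclusions by group.

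Finally, divide receptor-positive retained cells by all retained cells. Trust differences only if they survive moving the boundary a cycle or two and do not follow residual Myh11.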